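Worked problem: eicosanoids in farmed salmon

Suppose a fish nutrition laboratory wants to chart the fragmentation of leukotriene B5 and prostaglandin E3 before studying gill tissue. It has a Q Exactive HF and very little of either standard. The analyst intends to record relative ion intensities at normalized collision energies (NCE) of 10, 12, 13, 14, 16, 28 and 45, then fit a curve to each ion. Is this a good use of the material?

Five of the seven settings fall below NCE 18. In that range, lipid mediators on this instrument often produce practically the same spectrum, which would leave only two settings to describe all the change.

Begin instead with roughly 15 scans per standard at each of 10, 14, 18, 20 and 24. Retain the low settings when the first three differ beyond scatter, and explore upward when all five match. When change appears around 18-24, a reasonable first attempt is one plateau setting and closely spaced ones from the edge to 40, or toward 60 for fragments still increasing. Tabulate the plateau from measurements and predict only above it.

A student might ask, "Why would the spectrum stand still, and would knowing change what I do?" The cause is unknown. The instrument might have a minimum applied energy, or the ions might need more energy to break. In either case, repeating an unchanged spectrum adds little, and the same five settings reveal the problem. Run them on both standards before allocating the rest.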